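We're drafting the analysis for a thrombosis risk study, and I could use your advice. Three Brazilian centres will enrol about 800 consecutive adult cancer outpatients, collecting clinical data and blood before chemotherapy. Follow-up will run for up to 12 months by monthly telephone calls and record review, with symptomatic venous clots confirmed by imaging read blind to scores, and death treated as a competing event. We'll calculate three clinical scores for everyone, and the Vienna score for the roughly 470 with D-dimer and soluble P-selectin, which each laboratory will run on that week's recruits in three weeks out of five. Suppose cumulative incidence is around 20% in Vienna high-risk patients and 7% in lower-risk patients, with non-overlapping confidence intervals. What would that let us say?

The obvious reading is that the Vienna score identifies patients with roughly three times the risk of symptomatic venous thrombosis, an absolute difference of about 13 percentage points.

What could undo that is having the score for only 470 of 800 patients. If biomarkers were ordered because someone looked sicker or likely to clot, the subset could misrepresent the score's performance. Here, though, testing depends on the week of recruitment, which has no plausible link to clot risk, and three weeks in five predicts about 480 patients, close to your number. The subset is effectively a random sample, so you lose some precision, which your intervals already reflect. Blinded imaging review and treating death as a competing event also protect the comparison.

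The straightforward reading therefore holds. Report both cumulative incidences with their intervals and a subdistribution hazard ratio, using the same 470 patients for comparisons with the clinical scores. You could say that the Vienna score, measured before chemotherapy, separates these Brazilian outpatients into groups with meaningfully different thrombosis risk.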